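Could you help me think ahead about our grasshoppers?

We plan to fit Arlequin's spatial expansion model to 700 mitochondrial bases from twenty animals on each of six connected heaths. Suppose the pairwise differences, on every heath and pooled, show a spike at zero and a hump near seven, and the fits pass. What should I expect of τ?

You are prescribing the number of events, which can distort an estimate when the data hold more than the model allows. With this model, the trouble requires two nonzero peaks. Then τ tends to follow the dominant one, the test can pass regardless, and sites with a common past receive conflicting dates.

Your spike at zero isn't such a peak. It reflects recent local ancestry, which the model already includes. That leaves one consistent hump, so expect τ near seven, with sampling scatter.

Go ahead and report τ with its bootstrap interval. Convert it to years as τg/(2μL), using generation time g, your 700 bases for L, and a plausible range of per-site, per-generation rates μ.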